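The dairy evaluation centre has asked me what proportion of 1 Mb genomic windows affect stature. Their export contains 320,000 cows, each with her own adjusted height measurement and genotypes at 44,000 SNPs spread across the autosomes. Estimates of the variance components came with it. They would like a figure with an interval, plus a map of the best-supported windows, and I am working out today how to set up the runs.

The share of windows containing causal loci does not depend on marker density, but a model's room to fit noise does. When SNPs vastly outnumber records, a common effect variance can draw in almost every window. That is when I would estimate the share on a thinned panel and fix it for the dense analysis.

Here I have about seven cows for every SNP, and fewer than twenty SNPs in a typical window. The excess of markers is absent, and thinning would only discard information. I'll estimate the share, P, directly from the whole panel.

1. I'll divide the autosomes into W windows of 1 Mb, keep all 44,000 SNPs and give P a uniform prior.
2. In an included window with m SNPs, each will have inclusion probability min(1, k/m). I'll take k = 10, which suits this density.
3. I'll fit a single effect variance with prior mean Va/(H × P₀ × W × k). Va is the centre's additive genetic variance, H is mean heterozygosity and P₀ is the chain's starting value. Giving each window its own variance would blur the distinction between an excluded window and one with tiny effects.
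4. At each iteration I'll count the included windows, w, and draw P from Beta(1 + w, 1 + W − w).
5. I'll start chains at 0.04 and 0.4, discard burn-in and make the usual checks that they mix and forget their starts. A trait simulated with known P on these genotypes will serve as a routine check of the sampler.
6. I'll pool the converged draws for the posterior mean and 95% credible interval. The map will show how often each window was included in those same runs.

In the report I'll describe P as a model-based estimate at this window size, since the array may tag rare variants poorly. One analysis will supply everything the centre asked for.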